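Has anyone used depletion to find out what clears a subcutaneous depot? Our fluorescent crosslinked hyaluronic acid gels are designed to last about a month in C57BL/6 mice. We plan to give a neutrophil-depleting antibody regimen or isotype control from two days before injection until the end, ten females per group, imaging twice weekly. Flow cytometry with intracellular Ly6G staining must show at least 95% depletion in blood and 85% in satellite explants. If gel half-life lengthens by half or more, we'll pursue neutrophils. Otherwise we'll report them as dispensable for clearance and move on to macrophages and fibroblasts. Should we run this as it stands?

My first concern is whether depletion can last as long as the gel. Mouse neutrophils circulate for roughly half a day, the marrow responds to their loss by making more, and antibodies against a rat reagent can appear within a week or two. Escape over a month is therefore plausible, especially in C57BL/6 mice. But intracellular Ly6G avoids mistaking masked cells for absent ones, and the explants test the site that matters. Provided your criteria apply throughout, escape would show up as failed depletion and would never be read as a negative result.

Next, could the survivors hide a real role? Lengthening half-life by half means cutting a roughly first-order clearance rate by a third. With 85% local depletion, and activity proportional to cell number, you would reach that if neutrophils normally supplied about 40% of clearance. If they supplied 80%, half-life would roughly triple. But both sums assume proportionality, and what justifies that? Neutrophil oxidants cleave hyaluronan, a limited number of cuts can loosen a network, and fresh cells keep arriving for weeks. If the normal influx supplies oxidant in excess, the 15% you permit could clear the gel almost on schedule. You could meet every criterion, see barely any change in half-life, and dismiss the very cells responsible.

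So I wouldn't run it with that decision rule. Add a comparison that disables the mechanism, following the same gel in gp91phox-deficient mice, which lack the phagocyte oxidative burst, and in controls matched for sex and background.

If gels persist there despite clearing after depletion, clearance depends on phagocyte oxidants and neutrophils remain candidates, although macrophages share the defect. If they clear normally, the burst isn't required and other mechanisms deserve attention. With unchanged clearance after depletion alone, report the role of neutrophils as unresolved.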